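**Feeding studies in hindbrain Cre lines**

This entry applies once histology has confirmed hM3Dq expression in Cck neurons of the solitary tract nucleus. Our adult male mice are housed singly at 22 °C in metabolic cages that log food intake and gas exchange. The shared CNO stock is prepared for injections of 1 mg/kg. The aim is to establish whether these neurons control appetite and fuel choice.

Torpor-like suppression lowers both intake and respiratory exchange ratio, and 1 mg/kg CNO can trigger it through correctly targeted neurons.

1. Test vehicle, 0.03, 0.1, 0.3 and 1 mg/kg, because thresholds probably differ between preparations.
2. Measure body temperature at 0, 2 and 24 hours, because feeding records cannot reveal cooling.
3. Inspect energy expenditure hourly, because daily averages hide dips.
4. Base conclusions on the lowest effective dose sparing both, possibly 0.03 mg/kg, so that suppression cannot masquerade as appetite control. If none qualifies, report the effects together.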